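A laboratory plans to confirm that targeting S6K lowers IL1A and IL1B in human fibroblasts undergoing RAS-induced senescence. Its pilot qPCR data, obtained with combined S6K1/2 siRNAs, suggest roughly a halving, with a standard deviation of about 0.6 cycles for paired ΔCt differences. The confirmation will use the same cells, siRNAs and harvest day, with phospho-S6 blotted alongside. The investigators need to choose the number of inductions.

Borrowed effect sizes mislead when knockdown or mTOR inhibitor results are used to forecast the response to an S6K inhibitor. LY2584702 suppresses phospho-S6 with only a slight fall in these transcripts, although depleting either kinase lowers them with little change in that marker. Here, however, both experiments use the same siRNAs and endpoints. The pilot measures the very intervention being planned, so its estimate is the right starting point.

Proceed with the ordinary calculation. A halving corresponds to δ = −log2(0.5) = 1 cycle. For 80% power at two-sided α = 0.025 for each gene, the number of pairs is approximately 9.5(s/δ)² + 3. Substituting s = 0.6 gives 6.4, which rounds up to seven independent inductions. Since pilot estimates are imprecise, a few more provide a sensible margin.

Divide each induction between targeting and control siRNAs, verify depletion of both proteins, and analyze the paired ΔCt differences. Report the mean reduction for each transcript with its confidence interval.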